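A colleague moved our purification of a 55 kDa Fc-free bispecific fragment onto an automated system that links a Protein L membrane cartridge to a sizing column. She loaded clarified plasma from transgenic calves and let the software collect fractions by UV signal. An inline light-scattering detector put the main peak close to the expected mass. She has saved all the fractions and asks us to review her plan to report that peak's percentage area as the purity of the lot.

Protein L eluates from cattle plasma can contain bovine IgG, albumin–product complexes and a kappa-chain species near 50 kDa, whatever the binding charts suggest. The kappa species travels with the monomer, so UV counts it as product, and light scattering returns an average mass that barely shifts. Her peak area may therefore overstate purity even if the peak is perfectly symmetrical.

She should rerun the preparation, starting with precipitation at 50% ammonium sulfate saturation. This keeps most product and discards most albumin, whereas 30% risks losing over half the product. She should redissolve in PBS, capture on the cartridge, wash, elute with acid, neutralize and exchange into PBS at pH 7.2.

The main change is to add a Protein G cartridge and send its flow-through on to sizing. Having no Fc, her fragment should pass while most IgG is held back. ELISA samples from either side give removal as 1 − (outgoing IgG mass / incoming IgG mass). She should measure product recovery too, and drop the cartridge if her fragment binds. Protein A is a poorer choice because it can capture VH3-family fragments.

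After Superdex 200, the choice of fractions must rest on gels, since Protein G cannot be trusted to clear the other two contaminants. About 500 ng per lane on a silver-stained, nonreducing 8% gel should distinguish 50 from 55 kDa. Reduction moves disulfide-linked light-chain dimers to about 25 kDa and leaves intact product near 55 kDa. Blots should confirm product and albumin, which run close together unreduced. She can then combine the cleanest monomer fractions, avoiding the dimer shoulder, where albumin complexes are more plentiful.

These expectations rest on a single construct, so her report should give her own contaminant measurements. Persistent kappa chains call for an antigen-negative assay control. Low-salt running buffer remains an unproven remedy.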